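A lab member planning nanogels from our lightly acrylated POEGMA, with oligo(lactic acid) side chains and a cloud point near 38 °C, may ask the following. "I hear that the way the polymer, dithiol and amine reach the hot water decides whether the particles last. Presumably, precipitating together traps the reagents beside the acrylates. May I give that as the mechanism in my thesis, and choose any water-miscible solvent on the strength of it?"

1. Report the effect firmly, because it is established for this polymer. Abrupt heating with dithiol and triethylamine in pure water makes particles that redissolve when cooled. Dripping the same ingredients from THF into hot water makes particles that persist and swell.
2. Offer trapping only as a possibility. THF might instead assist the reaction itself, and neither account is proven. Trapping therefore cannot justify swapping solvents.
3. Keep the working recipe whole, since its essential feature is unresolved. Combine 0.5 mg of polymer, 97 µL of 0.97 g/L 2,2′-(ethylenedioxy)diethanethiol in THF and catalytic triethylamine in 1 mL of THF. Add this dropwise to 3 mL of vigorously stirred, salt-free water at 70 °C, vented in a hood. Heat for two hours, evaporating the THF over the first.
4. Cycle the product and a dithiol-free control from 70 °C to 25 °C and back, because hot size says nothing about bonding. Light scattering should show reversible swelling in the product and dissolution in the control.
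5. Write that co-precipitation "may keep the reagents near the acrylates", and make your thesis batches with THF.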